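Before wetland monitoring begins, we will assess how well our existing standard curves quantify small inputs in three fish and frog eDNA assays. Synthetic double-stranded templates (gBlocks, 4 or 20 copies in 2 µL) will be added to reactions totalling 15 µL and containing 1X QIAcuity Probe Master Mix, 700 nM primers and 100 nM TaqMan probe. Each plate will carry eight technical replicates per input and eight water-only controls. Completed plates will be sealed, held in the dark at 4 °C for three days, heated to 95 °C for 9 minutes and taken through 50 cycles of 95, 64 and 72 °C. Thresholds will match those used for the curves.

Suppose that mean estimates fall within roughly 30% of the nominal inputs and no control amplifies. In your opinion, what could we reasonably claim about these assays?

I first want to know what separates these reactions from the standards behind the curves. The obvious difference is three days at 4 °C, and any loss during that wait would not cancel against freshly run standards. But the hot-start polymerase is inactive until heated, the probe is cold and dark, and short double-stranded DNA is stable in sealed, clean buffer. Template that sticks to the well also remains in the reaction. Halving the estimates would take a delay of about one cycle, whereas agreement within 30% corresponds to roughly half a cycle or less. I see little reason to suspect storage damage, or an opposing error that happens to hide it in all three assays.

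Next I consider how many molecules each well receives. Poisson sampling alone gives a CV of 50% at 4 copies and 22% at 20, falling to about 18% and 8% for means of eight. A 30% miss at 4 copies could therefore be chance, while the same miss at 20 would suggest modest calibration bias. About 2% of the 4-copy wells will be empty, and I would count those as zeros.

What does cancel? If the test inputs and standards came from the same gBlock stock, an error in its assigned concentration would be invisible. That limits claims about absolute copy number, but it leaves the test of the curves at low inputs intact.

I would claim that all three assays, using the existing curves, recover nominal inputs of 4 and 20 synthetic copies to within about 30% as eight-replicate means, even after three days of refrigeration, with no contamination detected. That supports going ahead. It does not make single wells precise at 4 copies or establish a formal quantification limit, and recovery, inhibition and specificity in wetland samples remain separate questions.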